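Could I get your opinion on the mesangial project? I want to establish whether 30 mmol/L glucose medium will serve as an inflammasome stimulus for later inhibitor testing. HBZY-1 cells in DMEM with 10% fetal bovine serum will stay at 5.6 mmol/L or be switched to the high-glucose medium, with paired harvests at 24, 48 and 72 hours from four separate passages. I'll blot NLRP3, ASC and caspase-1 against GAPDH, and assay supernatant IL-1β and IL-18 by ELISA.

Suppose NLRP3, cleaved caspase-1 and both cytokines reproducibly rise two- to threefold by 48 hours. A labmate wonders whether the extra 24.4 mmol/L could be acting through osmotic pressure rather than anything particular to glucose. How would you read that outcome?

If the later inhibitor work failed despite this result, the cause would have to be something the paired normal-glucose cultures could not reveal. Osmolality is one candidate, since it changes together with glucose. The extra 24.4 mmol/L adds roughly 8% to a medium of around 300–330 mOsm/kg. Hypertonicity can activate inflammasomes, but usually with considerably larger shifts, and cells adapt to a step this small. A contribution is possible, while a wholly osmotic two- to threefold response is less likely. More importantly, even an osmotic contribution would leave the medium working as a stimulus, which is the question being asked.

A second candidate is cell number, because high glucose can promote mesangial growth and more cells release more cytokine. This would require two to three times as many cells by 48 hours, far beyond the likely difference between cultures both growing in 10% serum. It would also fail to explain the rise in NLRP3 and cleaved caspase-1 relative to GAPDH. Caspase-1 cleavage together with both cytokines supports actual activation as well as increased expression of components.

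The outcome should therefore be read as showing that 30 mmol/L glucose medium is a reproducible inflammasome stimulus in these HBZY-1 cells, with 48 hours a suitable time for inhibitor testing. The labmate's point concerns mechanism and does not overturn that conclusion. An arm containing 5.6 mmol/L glucose plus 24.4 mmol/L mannitol would be needed before claiming that the response is specific to glucose.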